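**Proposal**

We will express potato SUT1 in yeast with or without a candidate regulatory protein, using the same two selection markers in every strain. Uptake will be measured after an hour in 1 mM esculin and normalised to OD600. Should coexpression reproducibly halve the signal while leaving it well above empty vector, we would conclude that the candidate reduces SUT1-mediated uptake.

**Review**

Different selection media could confound this comparison, but the markers are matched. I also considered the reliance on one customary dose, which can erase the signal of a target needing more. Working SUT4 can match empty vector at 1 mM, probably owing to low affinity, and require 8 mM at pH 5, verified by sucrose competition. Evidence across labs is mixed, and SUT4 users should check for themselves.

SUT1, however, has a sucrose Km near 1 mM and is the type of transporter that this concentration suits. Both supposed readings also clear background. The conclusion would therefore stand, without distinguishing fewer surface transporters from slower ones. Keep 1 mM esculin, subtract the matched empty vector, and report the reduction across independent transformants.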